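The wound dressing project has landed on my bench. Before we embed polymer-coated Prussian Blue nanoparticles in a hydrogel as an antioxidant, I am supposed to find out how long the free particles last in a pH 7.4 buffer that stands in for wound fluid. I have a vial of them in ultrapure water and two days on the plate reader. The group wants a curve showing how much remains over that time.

Ordinarily I would call wells diluted in water 100%, but that would book a color change as damage. At pH 7.4 the band slides to shorter wavelengths and loses around 20% almost instantly, and acid brings it back. Actual breakdown is far slower.

So I will add the particles to buffer beside the reader, mix, and measure inside a minute. After subtracting buffer blanks, I will divide each well's later readings by its own first reading at the same wavelength, then multiply by 100. Our coating could alter the initial dip, so I won't assume its size.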